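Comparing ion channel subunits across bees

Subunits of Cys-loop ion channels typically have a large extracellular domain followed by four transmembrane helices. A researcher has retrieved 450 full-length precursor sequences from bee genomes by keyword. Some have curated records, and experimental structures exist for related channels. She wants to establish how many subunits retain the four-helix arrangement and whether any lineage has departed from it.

What catches a specialist's eye is that these are hundreds of related precursors, most with a hydrophobic signal peptide. A program that counts one such peptide as a helix, or misses one true helix, may do so throughout a lineage. General benchmarks exclude this redundancy, so their scores do not transfer, even for profile-based tools or well-known folds.

The third step below matters most, because it measures accuracy in the family itself.

1. Estimate from curated records how many entries should have four helices, since keyword searches also retrieve nonmembers.
2. Remove signal peptides and any transit peptides. Wherever a signal peptide was removed, fix the new N-terminus as non-cytosolic.
3. Run several predictors built on different algorithms. Score each on well-characterized members of every large subfamily, processed exactly like the unknowns.
4. Import experimental topology from homologs with over 40% identity and over 80% of the query's length, provided the alignment covers all helices.
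5. Weight each predictor by its per-protein accuracy, between 0 and 1, and experimental evidence by about 20. At each residue, calculate support as the summed weight of sources giving a label divided by the total weight. Supply these supports as constraints to a topology hidden Markov model.
6. Calculate reliability as the mean posterior probability of the labels along the best path. Start with a cutoff near 0.85 and recalibrate it on known subunits.
7. Examine unusual counts, divided votes and low reliabilities before proposing evolutionary change.

If only a descriptive figure is needed, curated annotations can serve equally well, though many are themselves predicted.

This guidance rests on helix counts in G protein-coupled receptors with older software, and it does not cover beta barrels. Laboratories have obtained inconsistent rankings, so check both the individual tools and the consensus on channels whose topology you know.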